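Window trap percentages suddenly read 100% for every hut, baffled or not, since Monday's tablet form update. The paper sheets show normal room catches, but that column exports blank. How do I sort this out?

The update has almost certainly broken the link between the room catch question and its export column. Your calculation treats the blank as zero, so it divides the window catch by itself and gets 100% for every hut.

First back up the data, and don't clear any tablets. Then open a submission from after Monday on the server and look for the room count. If it's there, the field was probably renamed or moved into a different group. Export again with fields from all form versions included, look for a new column at the far right or on a separate repeat sheet, and merge it with the old one. Update any saved export settings or scripts that use the old name.

If the count isn't in the submission, open the form on a tablet and compare it with the previous version. A question that never appears points to faulty skip logic or an accidental deletion. If you can enter counts but the room total stays empty, its calculation probably refers to an old field or includes an unanswered box. Correct that, or redeploy the previous form if the fault isn't obvious. Send any pending records before updating the tablets.

Counts that were never stored will need entering from the paper sheets, matched by date and hut, with a second person checking. Add them to the existing records so that you don't duplicate the window catches. Spot check the other columns too, then recalculate everything since Monday and tell anyone who has received those percentages.

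Before the next collection, submit a dummy hut with 5 in the window trap, 15 in the room and none elsewhere, confirm that it comes out as 25%, and delete it. To prevent a repeat, make the room count required, with zero allowed, and have the percentage show as missing whenever a count is blank.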